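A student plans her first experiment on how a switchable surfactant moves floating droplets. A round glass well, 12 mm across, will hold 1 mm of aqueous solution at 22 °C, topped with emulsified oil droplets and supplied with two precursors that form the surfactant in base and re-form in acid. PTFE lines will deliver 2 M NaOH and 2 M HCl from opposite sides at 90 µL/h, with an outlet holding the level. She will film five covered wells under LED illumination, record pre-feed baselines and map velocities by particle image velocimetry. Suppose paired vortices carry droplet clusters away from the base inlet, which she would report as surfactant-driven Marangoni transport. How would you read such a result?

The direction fits her idea, since surfactant formed near the base inlet should lower surface tension and send the surface outwards. The question is whether the feeds could produce the same film without switching any surfactant.

Pumping alone is a weak candidate. Spread across the well, 90 µL/h gives roughly 2 µm/s, although speeds will be higher near the tubing. Covers and LED lighting limit evaporation and heating, and the baselines would reveal what remains. Neutralisation releases only a few milliwatts by rough estimate, so I would expect thermal effects to be secondary.

Density is harder to dismiss. The NaOH is roughly 8% denser than water and the HCl roughly 3% denser, and each line delivers nearly the well's 113 µL volume every hour. Even at 1 mm depth, the resulting gradients could drive flows of very roughly 0.1 mm/s or more. These would begin only with feeding, repeat in all five wells and be absent from every baseline.

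In her favour, sinking base should spread along the floor and draw the surface towards its inlet, opposite to the motion described. A sustained tension difference of just 1 mN/m would also outweigh buoyancy. But she has not measured that difference, and a surface crowded with droplets and surfactant resists compression, so drag from below can turn into paired vortices with both outward and returning limbs. Clusters travelling outwards therefore do not settle the mechanism.

I would read the result as probably Marangoni transport, with buoyancy a credible enough alternative to justify one control before she reports it. She should run identical feeds and droplets with one precursor replaced by a similar compound that cannot form the surfactant. If the outward transport vanishes or reverses, her interpretation is well supported. If similar vortices persist at similar speeds, the feeds are probably responsible.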